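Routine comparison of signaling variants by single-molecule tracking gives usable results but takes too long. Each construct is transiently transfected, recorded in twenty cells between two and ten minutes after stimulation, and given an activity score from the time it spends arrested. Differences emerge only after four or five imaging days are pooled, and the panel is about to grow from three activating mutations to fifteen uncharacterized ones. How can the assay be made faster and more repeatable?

I would switch to stable, low-expressing cells and record each cell before and after stimulation at fixed times. You are probably pooling days to average out variation in expression, cell baseline and response timing, since an eight-minute window can mix the peak with the decay.

- Make polyclonal stable lines. Use a single-site system such as Flp-In T-REx, or lentivirus at an MOI below about 0.3, and sort for the same narrow expression range. This takes two to four weeks, but all fifteen can be made in parallel.
- Fix the timing. Run one time course with wild-type and a known mutant, which may rise more slowly, and choose a window of about two minutes at the peak or plateau. Standardize starvation, temperature and agonist aliquots.
- Pair the measurements. Save five to eight stage positions and take 10 to 20 second movies before and after stimulation, using focus lock. Report baseline as well as change, because a constitutively active mutant may barely respond. A vehicle run will reveal bleaching effects.
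- Collect more tracks per cell. HaloTag with a photoactivatable dye such as PA-JF646 lets you replenish sparse spots and gather thousands of tracks.
- Use multiwell glass plates with staggered stimulation. Put wild-type, an inactive control (starved or receptor-inhibited wild-type rather than a dominant-negative) and a known activating mutant on every plate, shuffle the order, and scale scores to those controls.
- Automate the analysis with fixed settings. Try a two- or three-state diffusion fit on your existing movies, since it may separate the controls better than an arrest threshold.

Before rebuilding anything, use your existing data to compare variation between days, between cells and between random halves of each cell's tracks. These point, respectively, to same-day normalization, pairing and more tracks as your first priority. Then validate on the three known mutants, aiming for three independent sessions.

Arrest reflects binding to any slow partner, so an inactive variant that holds on to its upstream activator, as KRAS S17N does, can outscore an active one after stimulation. This may not happen in your system, but check new high scorers with a pull-down or phosphorylation assay before calling them activating.

If you mainly need a ranking, screen all fifteen with a plate-based BRET or downstream phosphorylation assay, and track only the interesting four or five.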